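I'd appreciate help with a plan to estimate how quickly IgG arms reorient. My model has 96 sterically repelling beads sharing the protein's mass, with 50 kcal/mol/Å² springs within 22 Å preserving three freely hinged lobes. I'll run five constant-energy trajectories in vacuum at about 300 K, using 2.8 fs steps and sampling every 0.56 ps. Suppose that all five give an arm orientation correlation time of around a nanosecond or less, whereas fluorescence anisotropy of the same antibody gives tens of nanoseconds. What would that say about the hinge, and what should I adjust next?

Reorientation time depends both on the angles an arm can reach and on how fast it moves between them. Omitting solvent might seem to spoil the first, but friction and random collisions do not change the equilibrium distribution for a given potential. Your sampled conformations remain reasonable for a sterically limited free hinge.

The rate is another matter. A 50 kDa arm has a thermal speed of roughly 7 nm/ns, so in vacuum it coasts through a large angle in under a nanosecond. In water, its momentum is lost within picoseconds and it turns by diffusion. Even a detached Fab takes roughly 20–30 ns to reorient. Missing drag is therefore enough to explain your gap, and all five runs share that omission.

The mismatch is no evidence that the real hinge is stiffer, so leave the hinge and springs alone. Switch to Brownian or Langevin dynamics at water's viscosity, ideally with hydrodynamic interactions, calibrate the friction against an isolated Fab, and then compare the second-rank orientation correlation with the anisotropy decay.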